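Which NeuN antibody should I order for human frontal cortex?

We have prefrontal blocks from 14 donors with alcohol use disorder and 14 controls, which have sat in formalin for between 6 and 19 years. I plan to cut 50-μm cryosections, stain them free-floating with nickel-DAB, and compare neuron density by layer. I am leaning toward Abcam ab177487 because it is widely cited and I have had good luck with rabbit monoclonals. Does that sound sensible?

Order mouse monoclonal Abcam ab104224 and start at 1:5,000 after citrate heat retrieval. It can label cortex fixed for two decades, whereas ab177487, although fine at one year, may leave blocks as old as yours almost blank. Citations and clonality won't predict this, so go by performance in similarly stored tissue.

Experience varies between labs, so try your 6-year and 19-year blocks before committing. Also balance fixation time across your groups. NeuN still fades somewhat, as do Iba1 and Nissl, while GFAP may strengthen, and you could mistake that for alcohol damage.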